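An immunologist would naturally assume that mouse cells carrying a Rorc lineage reporter, but lacking T cell receptor staining, are innate lymphoid cells. Yet T cells carry the reporter too, and those displaying little receptor slip through, greatly inflating the count. Staining for another marker, CD5, exposes them.

A selection rule is exclusive only among the alternatives against which it has been tested. Consistent results cannot reveal an alternative that consistently passes.

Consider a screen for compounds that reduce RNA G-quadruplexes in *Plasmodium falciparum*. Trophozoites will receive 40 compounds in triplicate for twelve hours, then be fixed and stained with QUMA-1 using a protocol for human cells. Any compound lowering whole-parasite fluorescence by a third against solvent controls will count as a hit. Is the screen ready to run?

The hit rule relies on selectivity established elsewhere, so anything else that stains here will be credited to the target. QUMA-1 corresponds to the immunologist's rule, RNA to the innate cells, and parasite DNA to the intruding T cells. A compound that merely delays DNA replication could therefore become a hit, while a real effect on RNA is diluted. Because both sources lie within one cell, discarding unwanted cells cannot help.

The screen needs nuclease controls first. In fixed parasites, much QUMA-1 signal is nuclear and DNase-sensitive, and only some is RNase-sensitive. The evidence is qualitative and supplies no correction factor. Give parallel permeabilised samples DNase at about 0.12 U/µl, RNases A and T1, or buffer for one hour at 37°C. Stain with 1 µM QUMA-1, adding DAPI to verify DNA removal. Compare matched stages, and call hits only on signal that survives DNase and yields to RNase.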